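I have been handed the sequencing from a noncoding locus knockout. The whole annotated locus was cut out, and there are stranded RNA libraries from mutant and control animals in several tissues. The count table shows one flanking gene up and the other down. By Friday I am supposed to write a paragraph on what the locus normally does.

What else left with that DNA? Termination signals could have gone from both strands, while promoters outside the annotation survived. Empty exons tell me nothing about those promoters. Their transcripts could now enter a neighbor, adding counts on its own strand or perhaps suppressing it from the opposite one. Even a divergent neighbor could be reached by an unannotated antisense RNA.

So the alignments matter most. I'll plot unique reads by strand, through both flanking genes, in both genotypes, starting with a tissue where the locus is active. I need the vertical axis low enough to see faint intergenic signal.

In controls, I'll mark every transcript that starts outside the cut and ends inside it. In mutants, I'll follow each one and see whether it fades to background before the neighbor. Any that arrives needs strand-specific RT-PCR to show it is continuous, and it should be missing from tissues where its promoter is off.

If I find one, Friday's paragraph will describe an effect of this allele and leave normal function open. Blaming the extension itself would take another experiment, with a terminator put back.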